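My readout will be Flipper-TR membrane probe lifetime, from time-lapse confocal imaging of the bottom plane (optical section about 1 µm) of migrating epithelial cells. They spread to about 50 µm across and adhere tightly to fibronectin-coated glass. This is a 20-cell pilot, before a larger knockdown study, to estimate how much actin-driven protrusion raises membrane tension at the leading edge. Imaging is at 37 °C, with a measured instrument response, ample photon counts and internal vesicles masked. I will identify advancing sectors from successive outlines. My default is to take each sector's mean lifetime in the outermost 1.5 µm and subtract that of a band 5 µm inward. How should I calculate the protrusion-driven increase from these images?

If protrusion raises tension, your subtraction should give a positive lifetime difference in advancing sectors. But could we get that with no tension change at all? Photon counts and the instrument response are covered, and vesicles are masked, so I'm wondering which membrane each band contains.

A lamellipodium is typically around 0.2 µm thick, so your 1 µm section collects both its upper and lower membranes. Five microns inward, the cell may be thick enough that the upper one drops out, leaving mostly the adherent surface. Flipper reports lipid packing, which depends on composition as well as tension, and a membrane stuck to fibronectin needn't match a free one. If the upper surface has a lifetime 0.2 ns longer, say, an equal mixture at the edge gives you roughly 0.1 ns without any protrusion effect. The inner band might still be thin enough to include both, but we don't know that.

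What would separate these explanations? A geometric offset should persist when a thin edge pauses, whereas a protrusion effect should follow its movement. Your outlines already give you that comparison. The catch is that a stopping edge can thicken or ruffle, changing the mixture again, though that should usually show in its intensity.

So I'd calculate edge minus inner lifetime for each sector and frame, then subtract the same sector's value during pauses from its value during advance. Use only flat, unruffled periods with comparable intensity in each band between the two states. Average within each cell, and get your confidence interval across cells.

Report that as the protrusion-associated lifetime change in nanoseconds, since converting it to tension needs a calibration. It may miss tension that persists through pauses or spreads across both bands, but it is the estimate I'd use to size the knockdown study.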